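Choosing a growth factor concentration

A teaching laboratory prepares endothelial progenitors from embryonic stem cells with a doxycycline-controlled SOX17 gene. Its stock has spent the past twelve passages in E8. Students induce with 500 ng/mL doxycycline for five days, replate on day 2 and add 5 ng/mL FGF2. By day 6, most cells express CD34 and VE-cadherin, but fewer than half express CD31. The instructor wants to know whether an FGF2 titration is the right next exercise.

Such staining patterns arise because SOX17 can bring on CD34 and VE-cadherin without completing endothelial conversion. Strong CD31 expression also requires FGF2, so a culture given too little can look convincing by two markers and poor by the third.

Incomplete conversion can also originate before induction. When stem cells have been expanded in an albumin-containing medium such as mTeSR1, extra FGF2 may fail to restore purity, and several passages in albumin-free E8 should be tried first. That effect has been characterized in only one line. Here the stock has already had twelve passages in E8, so no adaptation is needed. The ordinary titration is the correct exercise, and it proceeds as follows.

1. Use the existing culture for every condition. If a vial must be thawed, give Y-27632 overnight and resume growth in E8.
2. On day 0, change to Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and 500 ng/mL doxycycline. Maintain induction for five days.
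3. On day 2, dissociate the cells and seed replicate wells at one lower density, so that crowding does not confound the dose response.
4. Add 0, 5, 10, 25 or 50 ng/mL FGF2 until harvest. Reserve a further control that never receives doxycycline.
5. On days 5–8, measure the CD31+CD34+ fraction and VE-cadherin. Plot the double-positive fraction against dose for each day.
6. Select the best harvest day and the lowest concentration on the plateau, which should lie near 25 ng/mL.

Cells needed for later classes can be moved into EGM-2 with SB431542, where loss of CD34 with retention of CD31 and VE-cadherin indicates maturation. Acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α then confirm endothelial function, although they do not demonstrate an ability to form perfusable vessels.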